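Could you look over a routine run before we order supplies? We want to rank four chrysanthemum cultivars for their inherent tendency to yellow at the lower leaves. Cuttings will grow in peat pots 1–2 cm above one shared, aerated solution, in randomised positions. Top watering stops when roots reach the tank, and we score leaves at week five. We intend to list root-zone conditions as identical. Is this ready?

Not quite. Identical hardware doesn't ensure identical conditions when each subject makes its own connection to the supply. Wherever wet filaments hang side by side, surface tension can close them into a wick, and liquid travels up between them. Filaments that stay apart don't form those channels.

A cultivar with many long, parallel roots may therefore wet its peat more often than the others do. Very wet peat holds little air, so you could attribute yellowing to the cultivar's leaves when it reflects a soggy pot. That effect on leaves is only a possibility, but the wetting is real: a mere three chrysanthemum roots clinging across your gap can hold peat above 70% water by volume, while pots without a connection may drop below 30%.

Please order spares of every cultivar. Soon after transplanting and again after establishment, record whether each pot has no roots in solution, separate roots, or a continuous wet bundle. Do this without lifting, which can itself bundle them. Oven-dry spares from each class, taking percent water as 100 × grams lost / pot volume in cubic centimetres. Replace "identical" with the class frequencies and moistures for each cultivar, and check whether your ranking holds among plants of the same class.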